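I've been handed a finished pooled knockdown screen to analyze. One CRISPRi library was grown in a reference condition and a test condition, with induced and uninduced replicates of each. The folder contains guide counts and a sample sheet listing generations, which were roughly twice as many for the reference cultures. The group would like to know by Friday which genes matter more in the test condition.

A rushed list based on log2 fold change per generation could label genes needed everywhere as test-specific. If a guide hits the same plateau in both screens, the smaller denominator alone makes it look worse. Delayed knockdown could push the other way.

So I'll first plot long-screen against short-screen fold changes. Only a straight trend matching the generation ratio justifies dividing.

Failing that, I need departures from the curve. After filtering sparse guides, I'll estimate doublings as n = m + log2((x + 0.5)/b), using culture generations m, induced counts per million x, and the matching uninduced mean b. Every induced sample goes into one cyclic LOESS normalization. Its output, n*, becomes counts through b × 2^(n* − m), rescaled to the original depth and rounded. The controls stay untouched.

Then I must replot before testing DESeq2's condition-by-exposure interaction against an effect threshold. If the slope has become one, exposure is simply induced or not. If the generation ratio survives, I'll use generations of induction.

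I'll warn the group that this lightly tested correction can remove real global differences, and ask for growth curves on key mutants.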